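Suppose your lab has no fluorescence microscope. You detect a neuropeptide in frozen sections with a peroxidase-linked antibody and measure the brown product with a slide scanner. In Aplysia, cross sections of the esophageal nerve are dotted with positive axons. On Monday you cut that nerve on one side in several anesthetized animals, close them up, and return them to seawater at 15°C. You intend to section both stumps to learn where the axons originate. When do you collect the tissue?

Collect it on Thursday, a full 72 hours after surgery. Many of you will have said Tuesday, because fast transport ought to pack the connected stump with peptide overnight. But that stump may never darken. The useful change is in the other stump, which goes pale, probably because axons deteriorate once separated from their cell bodies. Tuesday's sections are likely to look normal, and Wednesday's to disagree with one another. Scissors disconnect an axon just as a tight ligature does, and a scanner cannot hurry what follows.

So on Thursday, fix both stumps and the uncut opposite nerve. Take sections along their lengths, develop them together, and compare each stump with the corresponding level of the uncut nerve. Without that reference, you could mistake a normal stump for an enriched one. A pale ganglion stump points to mostly peripheral cell bodies, and a pale gut stump to central ones.

Three days is a working minimum with modest support. If both stumps look normal, draw no conclusion and let the next animals go longer.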